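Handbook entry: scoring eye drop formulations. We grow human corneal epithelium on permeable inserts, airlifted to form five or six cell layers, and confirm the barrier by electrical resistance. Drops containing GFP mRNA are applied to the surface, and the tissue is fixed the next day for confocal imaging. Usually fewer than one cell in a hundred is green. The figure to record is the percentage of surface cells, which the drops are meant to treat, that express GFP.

The usual approach is to count the uppermost cells. On monolayers this can mislead, because unpolarized cells lying on the sealed sheet may supply the rare positives. Our tissue is deliberately stratified and its surface cells are the target, so count as usual.

1. Choose fields before viewing GFP, so that brightness cannot steer you.
2. Count all superficial cells, since they form the denominator.
3. Report 100 × green superficial cells / all superficial cells, which measures delivery to the target.
4. Aim for 100 positives, which gives about ±20% relative precision.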